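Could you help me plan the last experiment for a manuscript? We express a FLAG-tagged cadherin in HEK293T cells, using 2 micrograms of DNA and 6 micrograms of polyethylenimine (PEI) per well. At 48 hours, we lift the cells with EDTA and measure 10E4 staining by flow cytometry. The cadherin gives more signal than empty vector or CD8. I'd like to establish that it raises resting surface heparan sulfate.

Your cadherin might be preserving heparan sulfate that PEI strips from the control cells' surfaces. Giving every well 6 micrograms cannot exclude that.

Plan seven conditions: your three plasmids with Lipofectamine, the same three with PEI, and untreated cells. Harvest together and confirm comparable surface cadherin. Make Lipofectamine your main comparison once you have verified that its empty-vector signal matches untreated cells. Across independent transfections, calculate cadherin / empty vector for each reagent from background-subtracted medians. Claim a resting increase if both ratios exceed 1 and staining tops untreated cells. A rebound toward untreated levels confined to PEI suggests protection instead.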